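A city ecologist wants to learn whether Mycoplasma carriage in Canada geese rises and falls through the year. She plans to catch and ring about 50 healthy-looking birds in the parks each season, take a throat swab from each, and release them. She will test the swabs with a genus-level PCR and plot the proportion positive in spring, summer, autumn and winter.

**1. Why might her curve mislead?**

In hunted white-fronted and taiga bean geese, throat swabs miss nearly all the carriers that cloacal swabs detect. Her curve could stay near zero despite common carriage.

**2. Should she simply switch to the cloaca?**

Not yet. Live Canada geese might differ, and the better site could vary with season.

**3. What should she do?**

Each season, she should test both sites in the first 15–20 birds and count single-site positives. If the cloaca finds carriers and the throat adds few or none, she should continue with the cloaca alone, and otherwise keep both.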